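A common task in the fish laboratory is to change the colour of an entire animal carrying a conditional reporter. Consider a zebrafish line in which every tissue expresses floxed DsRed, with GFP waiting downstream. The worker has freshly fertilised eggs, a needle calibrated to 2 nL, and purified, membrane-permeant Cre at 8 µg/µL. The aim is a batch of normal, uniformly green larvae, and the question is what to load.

Deliver about 1 ng of TAT-Cre protein into the cell of each zygote. Concentration equals dose divided by volume, so 2 nL requires 0.5 µg/µL, a sixteenfold dilution. Roughly two thirds of carriers should develop normally and lose all red fluorescence.

Underdosing is the chief hazard. The 100 pg familiar from mRNA work has no visible effect, probably because protein is never replenished, and 0.5 ng gives mainly mosaics. Heavy losses are expected around 10 ng, although the threshold is uncertain. Preparations may vary, so double the dose if healthy larvae remain patchy.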